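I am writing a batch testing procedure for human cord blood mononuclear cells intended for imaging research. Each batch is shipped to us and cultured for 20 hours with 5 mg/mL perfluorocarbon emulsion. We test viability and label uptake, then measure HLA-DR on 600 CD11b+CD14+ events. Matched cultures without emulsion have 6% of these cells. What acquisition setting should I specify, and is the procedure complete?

Budget for a monocyte frequency one twentieth of your control value. Specify 600 / (0.06 × 0.05), or 200,000 live events, with stopping tied to the monocyte gate. Divide that figure by viability and by staining and gating recovery to set the tube input.

Overnight labeling of PBMC can shrink the measured monocyte share to roughly 6–12% of control. The obvious setting of 10,000 events might therefore capture only 35–70 monocytes from a batch that passes both your other tests.

This factor is provisional and may not transfer to cord blood. Before finalizing it, split several shipped units into labeled and unlabeled cultures, and adopt a factor a little below the poorest ratio between them.

Add absolute monocyte recovery as a separate batch test. When it is low, inspect the flask and stain a cold EDTA wash to look for adherence, and gate on CD64 with HLA-DR to look for CD14 loss. Longer acquisition cannot correct bias from cells left behind, and no harvesting fix is proven.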